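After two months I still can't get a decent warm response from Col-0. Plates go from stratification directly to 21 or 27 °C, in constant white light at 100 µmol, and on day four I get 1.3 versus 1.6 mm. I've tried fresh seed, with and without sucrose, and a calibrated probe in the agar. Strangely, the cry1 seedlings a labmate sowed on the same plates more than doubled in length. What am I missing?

Your light is most likely too strong for seedlings warmed from germination. Blue light acting through cry1 suppresses PIF4 and warm-induced elongation, and constant light at 100 µmol can leave young Col-0 very little room to respond. The cry1 seedlings fit that explanation and show that your plates and temperatures can support a response. Change either the light or the schedule:

- Keep your four-day schedule and dim the light to about 10 µmol with neutral density film or mesh, measuring at plate level in both cabinets. The best level depends on your lamps, and cool white LEDs are especially rich in blue, so aim low with those.
- Or stay at 100 µmol and give all plates four days at 21 °C before shifting half to 27 °C, then measure four days later. Seedlings started cool can respond strongly in bright light, and this evens out germination between treatments.

For the quickest test, run shaded and unshaded plates side by side at both temperatures, with at least 30 seedlings per genotype. I'd expect shaded Col-0 to roughly double or better in the warm. Keep cry1 as a positive control only under your current conditions, since with either fix its percent response may fall below Col-0's. Add pif4, if available, as a negative control, especially for the shift.

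If the response is still weak, try short days with eight hours of light, which allow PIF4 to act through the night and can work in bright light without a cool start. Should that also fail while cry1 responds, borrow Col-0 from another lab to check your stock.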